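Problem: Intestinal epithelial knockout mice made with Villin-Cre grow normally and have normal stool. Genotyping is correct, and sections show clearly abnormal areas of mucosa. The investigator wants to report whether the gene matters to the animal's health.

Calling the gene dispensable could be wrong, because unrecombined crypts probably compensate. Drivers differ: with Lsd1, Tg(Vil1-cre)20Syr tends to give healthy mosaics, whereas JAX 021504 deletes fully, causing diarrhea and poor weight gain. Identify your line. Stain Swiss rolls from duodenum through colon for the target in several knockouts, with stroma as the positive control. Divide positive crypts by those scored in each segment. Unless this is near zero, validate a fully deleting driver and rebreed. Evidence covers one gene and varies across labs, so check your own allele.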